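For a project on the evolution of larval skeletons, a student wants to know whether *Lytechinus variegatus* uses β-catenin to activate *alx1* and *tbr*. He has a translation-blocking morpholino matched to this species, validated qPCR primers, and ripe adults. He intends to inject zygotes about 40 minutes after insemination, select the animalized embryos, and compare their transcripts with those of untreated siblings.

The usual approach is to inject zygotes and call unchanged genes independent, but it leaves any β-catenin already made free to act.

**Question 1. Why might animalized embryos still express both genes?**

Lineages need different periods of β-catenin production. In *Paracentrotus lividus*, about 20 minutes after fertilization suffices for roughly normal skeletogenic qPCR levels, whereas endoderm takes hours. Blocking before fertilization abolishes skeletogenic expression. Either treatment animalizes the embryo, so selecting by shape would not protect him from a false conclusion.

**Question 2. What should he do at the bench?**

Above all, he should inject unfertilized eggs and compare them with later-injected and untreated siblings.

To map the timing, he should load eggs with morpholino paired to a complementary photocleavable oligonucleotide. He then releases it with 365 nm light before fertilization, minutes afterward, or at intervals through blastula stages. The earliest release must reproduce the plain morpholino phenotype and silence a reporter bearing the target site. Irradiated uninjected embryos control for light damage, and unirradiated injected embryos reveal effects without release.

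He should sample late blastulae for activation and mesenchyme blastulae for maintenance. Measuring *foxA* and *gcm* checks the reagent, since both should drop more than twofold after a block within the first hour. In situ hybridization for *tbr* will catch patterning defects hidden in pooled RNA.

**Question 3. How should he interpret the outcome?**

A gene lost only after the earliest block depends on β-catenin, although brief synthesis satisfies it. The earliest release that permits normal expression gives an upper bound on the production time required. Unchanged expression after a late block alone settles nothing.

He must establish his own timings, because the *P. lividus* values have little replication, allow reductions smaller than twofold, and may shift with species or temperature. His windows will describe synthesis, and the protein may act for longer.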